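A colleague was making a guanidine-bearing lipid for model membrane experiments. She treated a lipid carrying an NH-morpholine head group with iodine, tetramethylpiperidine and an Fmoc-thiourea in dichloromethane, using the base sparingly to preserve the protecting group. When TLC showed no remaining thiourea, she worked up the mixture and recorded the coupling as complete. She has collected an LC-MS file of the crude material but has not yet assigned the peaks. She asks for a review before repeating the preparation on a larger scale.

The preparation should not be scaled up with this base. Her TLC shows only that the thiourea reacted. The carbodiimide it forms had two secondary amines to choose from, the lipid and tetramethylpiperidine, and the latter competes even though it is crowded. Its adduct is likely to be the main contaminant, sparing addition notwithstanding.

She should search her file for a neutral mass of thiourea + 107.16 Da, which marks that adduct, and for the desired lipid at thiourea + amine − 33.99 Da.

For the repeat, she should substitute N-ethylmorpholine and stop economizing on base. It has no NH with which to form a stable guanidine, and Fmoc withstands the large excess that improves the yield. She can dissolve 1.1 equivalents of lipid in dry dichloromethane, add 1.2 of iodine and then the base, and finish with 1.0 of thiourea. Because these conditions come from morpholino oligomer work, her lipid needs small pilots at about 5, 10 and 20 equivalents of base. She should scale up where further base stops helping.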